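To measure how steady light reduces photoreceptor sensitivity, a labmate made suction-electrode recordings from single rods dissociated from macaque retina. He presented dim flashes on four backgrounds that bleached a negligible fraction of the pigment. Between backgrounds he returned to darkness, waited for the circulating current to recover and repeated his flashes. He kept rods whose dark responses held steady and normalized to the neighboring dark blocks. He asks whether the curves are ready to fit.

A quick verdict against his dark checks would throw away sound data. Such checks mislead in primate On parasol ganglion cells, where retinal circuitry suppresses weak dark responses by an amount that depends on previous light. There, a repeated dim background tracks drift better. These rods are dissociated, so that circuitry is absent, and their dim-flash responses are linear and recover after modest light. His bracketing is appropriate. He should fit relative sensitivity to 1/(1 + I/I0), with I the background, and report I0, the level that halves sensitivity.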